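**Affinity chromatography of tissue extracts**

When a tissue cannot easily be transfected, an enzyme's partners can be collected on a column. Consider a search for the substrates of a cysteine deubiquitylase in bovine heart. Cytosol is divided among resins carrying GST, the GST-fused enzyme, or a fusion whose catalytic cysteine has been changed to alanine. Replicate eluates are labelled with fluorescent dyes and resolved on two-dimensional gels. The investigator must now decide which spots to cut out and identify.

It is tempting to cut only the spots that are brighter with the inactive enzyme, since it should grip what it cannot cleave. Cytosol, however, contains free ubiquitin. An alanine mutant can retain this ubiquitin, which may occupy the site that substrates need. A substrate can then flow through the mutant column while binding to the wild-type one.

Begin by comparing wild-type eluates with GST eluates, and then do the same for the mutant. Excise every spot that passes either test, starting with twofold enrichment at a 5% false discovery rate. Only afterwards calculate log2(mutant/wild type), correcting for the amount of immobilised enzyme. This ratio describes binding and is never grounds for rejection. A spot that appears reliably with wild type alone remains a possible substrate.

Many inactive deubiquitylases do trap well, and support for the opposite behaviour is limited to one enzyme. To judge a particular column, blot its eluate for ubiquitin. Prominent mutant-specific bands at 8–17 kDa argue for pursuing wild-type-only spots first. Test cleavage separately once the proteins are identified.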